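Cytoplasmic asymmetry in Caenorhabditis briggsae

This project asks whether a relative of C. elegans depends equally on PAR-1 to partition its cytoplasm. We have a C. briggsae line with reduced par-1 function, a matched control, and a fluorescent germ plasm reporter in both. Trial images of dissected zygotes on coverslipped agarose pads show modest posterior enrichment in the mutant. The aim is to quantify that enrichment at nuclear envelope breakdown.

1. Keep only zygotes that have reached at least maternal pronuclear migration when the coverslip goes on. These established polarity in the mother, whereas earlier flattening may make a weak mutant erratic.
2. Judge this straight away, without fluorescence, in both lines. Shared handling alone is inadequate because controls may tolerate pressure that mutants cannot.
3. Replace younger or ambiguous embryos, even those showing two pronuclei. Maturing on the slide means polarizing under pressure.
4. Compare averages and variability between early and late mounts at envelope breakdown, since this precaution is borrowed from one C. elegans mutant.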